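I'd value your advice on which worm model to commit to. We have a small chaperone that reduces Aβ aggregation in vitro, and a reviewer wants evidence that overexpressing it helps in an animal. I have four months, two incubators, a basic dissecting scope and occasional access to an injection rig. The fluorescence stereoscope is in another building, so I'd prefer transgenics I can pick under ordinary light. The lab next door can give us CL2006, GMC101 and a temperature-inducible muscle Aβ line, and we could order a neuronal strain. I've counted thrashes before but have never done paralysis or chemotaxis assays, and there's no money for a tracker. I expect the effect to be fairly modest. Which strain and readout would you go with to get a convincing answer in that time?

I'd use GMC101 and score paralysis. It expresses full-length Aβ1-42 in muscle, gives a curve within days and needs only your dissecting scope. Grow synchronized worms at 20°C, shift to 25°C as L4s or young adults, and pilot the timing so you can score every few hours through the steep part.

Book the rig now and inject a myo-3 driven chaperone at about 10 to 25 ng/µl. The catch is the marker: rol-6 is easy to pick, but rolling may shift paralysis scores as much as a modest protective effect would. I'd use hygromycin resistance, which needs no fluorescence, and select empty-vector controls identically. If you use rol-6, the controls must roll too.

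Allow six weeks to get three independent lines of each, then run three blinded experiments with 60 to 100 animals per line, treating lines and runs as your replicates. Confirm chaperone expression and blot for Aβ, since the reviewer will ask whether you simply lowered its production. Thrashing makes a good second readout in nonrollers.

The inducible line is my fallback if GMC101 is too variable, though it needs tight staging and may already roll. In that model, rollers tend to paralyze later than lines marked with gut GFP, which can mimic protection, so your Aβ control must carry the same markers as your chaperone lines. CL2006 rolls and paralyzes slowly, and neuronal chemotaxis is too noisy to learn for a modest effect in four months.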